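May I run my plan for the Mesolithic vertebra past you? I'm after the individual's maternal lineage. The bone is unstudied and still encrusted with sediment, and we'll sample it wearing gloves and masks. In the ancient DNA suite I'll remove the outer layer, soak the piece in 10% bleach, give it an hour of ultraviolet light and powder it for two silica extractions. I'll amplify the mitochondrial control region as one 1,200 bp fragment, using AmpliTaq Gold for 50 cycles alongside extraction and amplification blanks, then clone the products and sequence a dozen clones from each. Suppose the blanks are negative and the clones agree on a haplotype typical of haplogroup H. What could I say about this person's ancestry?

Consider what this person's DNA has been through. Thousands of years of depurination and strand breakage have left pieces mostly under roughly 100 bp. Your PCR needs 1,200 continuous, copyable bases, and essentially no original molecule will offer that.

A modern molecule arriving during powdering or extraction, however, is intact and has missed both bleach and ultraviolet. The sediment crust and your precautions make such molecules rare, but with no ancient competitor, one or two can suffice over 50 cycles. Blanks can stay negative because contamination is sporadic, enters with the powder, or is recovered better with bone extract as a carrier. Matching clones may simply be copies of that molecule, and H is the commonest haplogroup in Europeans today.

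You could therefore say nothing about this person's ancestry, as the sequence would almost certainly be modern contamination. Before using the bone, switch to a short-fragment extraction and library preparation with mitochondrial capture, checking for short lengths, terminal C-to-T damage and a single consistent haplotype. If you must use PCR, use overlapping amplicons of roughly 60 to 100 bp, include diagnostic coding sites, and compare the results with everyone who handled the sample.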